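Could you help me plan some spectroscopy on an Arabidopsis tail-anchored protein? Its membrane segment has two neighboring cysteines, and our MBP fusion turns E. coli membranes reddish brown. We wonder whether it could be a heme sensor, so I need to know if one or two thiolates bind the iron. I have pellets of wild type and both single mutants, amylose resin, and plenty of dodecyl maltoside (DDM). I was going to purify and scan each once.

Spend your first run on wild type in both Triton X-100 and DDM. Heme can remain attached after a detergent has cost it one ligand. With DDM alone, you might then count one thiolate and see little change in either mutant.

1. Make fresh Triton solution and keep it cold and dark, as peroxides distort heme spectra.
2. Suspend the membranes in 50 mM Tris, pH 7.4, and 150 mM NaCl. Give half 1% Triton and half 2% DDM for an hour at 4°C.
3. Spin for 30 minutes at 40,000 × g. Run the amylose columns in 0.1% Triton or 0.2% DDM, adding 10 mM maltose to elute. For DDM, use an MBP variant with tighter amylose binding.
4. Scan against the corresponding buffers. Two maxima around 370 and 450 nm point to two thiolates, whereas a mere 450 nm shoulder may signal partial disruption.
5. Take wild type and mutants forward together in the detergent that retains both maxima, if either does.

The precedent is thin, and your protein may tolerate both. Report both spectra and confirm ligation by electron paramagnetic resonance.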